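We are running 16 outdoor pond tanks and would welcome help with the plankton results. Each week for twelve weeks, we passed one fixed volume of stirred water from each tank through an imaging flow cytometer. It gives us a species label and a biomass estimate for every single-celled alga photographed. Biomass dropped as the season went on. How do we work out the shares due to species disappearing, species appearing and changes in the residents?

Each run photographs a tiny fraction of a tank's cells, so a sparse species can register one week and be missed the next without changing at all. Because volume is fixed, the cell total also carries the real decline. Scrambling images between weeks while preserving those totals would count that decline as background.

Get the background from individual runs instead.

1. From a run's N images, randomly choose k without replacement, where k is Poisson with mean N/2. Call them A and the others B, drawing again if either set would be empty.

2. Calculate lost, gained and resident biomass change from A to B and back. Enter these at a separation of zero weeks.

3. Calculate the same terms between weeks from the existing sets, A against A and B against B, so every comparison represents half a run.

4. Regress each term on separation, with tank and both weeks as random effects, across 1,000 random subsets that never reuse a run.

Departures from the zero-week values indicate change beyond counting noise. This approach has had little testing, so check it against separately drawn water samples if possible.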